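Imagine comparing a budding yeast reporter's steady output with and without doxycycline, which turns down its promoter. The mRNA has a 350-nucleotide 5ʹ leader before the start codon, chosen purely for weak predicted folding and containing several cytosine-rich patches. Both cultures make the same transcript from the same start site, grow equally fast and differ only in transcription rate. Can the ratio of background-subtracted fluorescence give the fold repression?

Write fluorescence as F = k × m × t, where m is mRNA abundance, t is translation per mRNA, and k covers protein lifetime and brightness.

When leader length varies, t depends on design. Budding yeast reporters lose roughly eightfold between 50 and 500 nucleotides, or twofold with repressive cytosine-rich motifs excluded and the cap end fixed.

Here both cultures share one leader and differ only transcriptionally, so t and k cancel, whatever sets their values. Thus F(untreated)/F(treated) = m(untreated)/m(treated). Keep the leader and report the fluorescence ratio as fold repression.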